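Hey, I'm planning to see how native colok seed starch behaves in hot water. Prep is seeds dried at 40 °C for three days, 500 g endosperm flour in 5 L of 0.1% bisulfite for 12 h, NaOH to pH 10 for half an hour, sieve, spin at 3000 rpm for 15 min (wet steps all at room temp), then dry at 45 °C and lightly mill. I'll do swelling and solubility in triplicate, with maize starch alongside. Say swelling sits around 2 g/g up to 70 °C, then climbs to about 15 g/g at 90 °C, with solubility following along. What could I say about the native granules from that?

My first question is whether the granules are still native after isolation. Besides loosening protein, NaOH can swell and damage starch, but cold gelatinisation needs roughly a thousand times more hydroxide than pH 10 supplies. Half an hour should do little. Appreciable damage from alkali or milling would also raise low-temperature water uptake, and 2 g/g is about what intact granules hold.

Bisulfite loosens the protein matrix, but carried into a hot paste it can promote chain cleavage and raise solubility. Most leaves with the supernatant and the assay dilutes the rest, so I wouldn't expect it to create this curve. I'd still rinse the pellet to neutrality, which also removes salts that would count as solubles. Drying at 45 °C could anneal wet starch slightly, but it is well below the apparent transition, and the water is disappearing.

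So I'd read this as the native starch's behaviour: the granules resist swelling up to about 70 °C, then gelatinise, swell substantially and leach soluble material, probably mostly amylose. If your maize starts rising earlier, colok has the more heat-resistant granules. I'd want DSC for exact gelatinisation temperatures, and separate measurements before attributing the difference to amylose content or crystallinity.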